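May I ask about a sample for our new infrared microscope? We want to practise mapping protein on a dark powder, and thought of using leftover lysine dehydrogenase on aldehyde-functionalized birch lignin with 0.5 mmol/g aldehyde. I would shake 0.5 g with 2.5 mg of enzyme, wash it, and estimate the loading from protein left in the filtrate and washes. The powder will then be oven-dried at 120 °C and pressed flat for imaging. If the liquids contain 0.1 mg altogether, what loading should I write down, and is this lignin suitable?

Your lignin is suitable, and that reading would give a loading of 4.8 mg of protein per gram.

Aldehyde density becomes a problem when lysine dehydrogenase has to work as a catalyst on lignin. Sparse aldehydes then give far less recovered activity than dense ones, even though nearly all the protein binds to both. Your powder is going into an oven at 120 °C and then under a microscope. You need protein to be present, and nothing you are measuring depends on its turning over lysine. Whatever costs the enzyme its activity on sparse lignin, the protein is still there, and uptake is the right measure of how much.

Shake the enzyme with the lignin as planned, filter and wash. Pool the filtrate and washes, measure their protein concentration and multiply by their volume. Subtract that amount from the protein offered and divide by the mass of carrier, which in your example is (2.5 − 0.1) mg divided by 0.5 g.

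Use the 0.5 mmol/g lignin, record that loading, and dry and press the sample.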